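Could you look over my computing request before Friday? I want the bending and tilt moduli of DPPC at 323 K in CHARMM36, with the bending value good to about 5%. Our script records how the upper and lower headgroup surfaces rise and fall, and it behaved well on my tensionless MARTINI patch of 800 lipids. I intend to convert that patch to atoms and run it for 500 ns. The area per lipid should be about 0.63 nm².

Build a new patch of at least 1,800 lipids, and ask for considerably more time. Leaflets move together only below a decoupling wavevector, qd, which is about 1.1 nm⁻¹ for MARTINI DPPC but 0.82 nm⁻¹ for CHARMM36. The necessary lipid count goes as 1/qd², so your coarse-grained success does not carry over.

1. Justify the size by counting usable wavevectors. The box side is L = √(Na/2) for N lipids of area a, and it permits q = (2π/L)√(i² + j²) for integers i and j. Only values below 0.9qd, or 0.74 nm⁻¹, belong in the fit. Your patch offers just 0.40 and 0.56 nm⁻¹, however long it runs, and three unknowns require at least four magnitudes. With 1,800 lipids you get 0.26, 0.37, 0.53 and 0.59 nm⁻¹. If the allocation is cut, do not go below 1,500 lipids.

2. Run at zero tension, budgeting a microsecond or more and extending as needed. The longest waves relax far more slowly than in MARTINI, so 500 ns is unlikely to deliver 5%.

3. Fourier transform both phosphorus surfaces in each frame, and average to obtain C(q) = Re⟨h₊(q)h₋(q)*⟩.

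4. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], letting the bending modulus κ, tilt modulus κθ and qd all vary. Reset the cutoff from the fitted qd and repeat. Enlarge the patch if fewer than four magnitudes survive.

5. Take errors from the scatter among wavevectors of equal magnitude and from changes to the fitted range. In pure DPPC, κθ and qd partly compensate for each other.

Expect κ near 26 kT and κθ near 60 mN/m. Your MARTINI values should be roughly 10–15% higher and twice as high, respectively, so matching them cannot demonstrate convergence. These size recommendations have a narrow evidence base, which makes your own fitted qd the final check.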